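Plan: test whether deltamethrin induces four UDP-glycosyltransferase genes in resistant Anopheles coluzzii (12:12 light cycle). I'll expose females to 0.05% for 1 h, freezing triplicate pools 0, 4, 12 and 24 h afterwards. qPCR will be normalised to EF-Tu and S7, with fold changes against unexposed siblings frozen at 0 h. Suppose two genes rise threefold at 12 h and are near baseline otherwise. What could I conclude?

Let's draw a clock beside the sampling times and ask what separates each sample from its comparator. At 0 h, we have exposed and unexposed mosquitoes at the same time of day. At 24 h, we are back at that same phase. At 12 h, we have changed both the treatment and the position in the light cycle, by as much as we possibly could. So our only positive result falls where the comparison is least well matched.

Could the clock alone give threefold? Daily rhythms are widespread in Anopheles gene expression, including among detoxification genes, and swings of twofold to threefold are plausible. A rhythmic gene that is low at our starting time would change modestly at 4 h, peak near 12 h and return by 24 h, which is just what we see. A transient induction could draw the same curve.

Would normalisation cancel this? EF-Tu and S7 correct for RNA input, but they cannot remove a rhythm belonging to the target gene. The two flat genes argue against a general normalisation error, but related genes need not share a rhythm.

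We can conclude that two transcripts are threefold higher at 12 h than in the starting controls, but we cannot attribute that to deltamethrin. We need siblings put through insecticide-free tubes and frozen alongside the exposed groups at every time point, under the same lighting and sugar access. If they also rise threefold at 12 h, the change is independent of the insecticide. Only an excess over those time-matched controls supports induction.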